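Seeing no change in a scan of a healing mouse skull, a hasty reader might decide that a deleted gene is irrelevant to repair. But the deletion may reach only some healing surfaces, and their loss disappears among old bone and unaffected growth. Any total can conceal a large change in one of its compartments.

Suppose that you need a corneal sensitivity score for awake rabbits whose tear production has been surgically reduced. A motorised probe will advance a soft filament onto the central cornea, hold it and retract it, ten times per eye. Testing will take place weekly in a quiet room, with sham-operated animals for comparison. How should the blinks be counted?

This stimulus has compartments too, although they are intervals, so video must do the separating that tissue sections do for bone. Reduced blinking during the hold could disappear among blinks on retraction.

In rats one week after lacrimal gland excision, release blinks can be frequent enough to make reduced pressure responses look like hypersensitivity. Whether rabbits behave this way needs checking, as follows.

1. Film the tip and lids, and mark contact and lift-off.
2. Fix the timings using blinded pilot videos, initially trying a one-second hold and a half-second release window.
3. Score closures beginning during contact separately from new closures after release.
4. Report pressure, release-only and combined percentages each week, with pressure as primary.
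5. If pressure falls while the combined score rises, describe reduced pressure responses with increased release blinking.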